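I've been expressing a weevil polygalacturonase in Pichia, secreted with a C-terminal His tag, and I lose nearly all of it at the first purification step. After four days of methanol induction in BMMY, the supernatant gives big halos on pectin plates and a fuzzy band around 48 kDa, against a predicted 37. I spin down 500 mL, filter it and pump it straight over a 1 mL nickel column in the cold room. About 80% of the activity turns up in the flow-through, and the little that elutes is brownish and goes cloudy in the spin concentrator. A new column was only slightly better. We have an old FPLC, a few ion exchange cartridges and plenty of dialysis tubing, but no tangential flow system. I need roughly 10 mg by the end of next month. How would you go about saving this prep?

I'd dialyse the supernatant before loading. Spent BMMY is too acidic for good binding and contains peptides and pigments that compete for or strip nickel. Keep your flow-through, since it can be rescued the same way.

Dialyse 500 mL cold against three 5 L changes of 20 mM Tris, 300 mM NaCl, pH 7.8, first checking that an aliquot stays active overnight at that pH. Spin, filter, load at 1 mL/min onto a recharged column, wash with 10 mM imidazole and elute with 250 mM.

The other likely cause is a clipped or buried tag. Try 10 mL of dialysed material first, and if it still flows through, switch to cation exchange. Dialyse into 20 mM acetate, pH 4.5 to 5, and elute with a gradient to 1 M NaCl. Much of the pigment should pass through. If the predicted pI is below about 5.5, use anion exchange at pH 7.

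The cloudiness may be medium salts or aggregating protein, so dialyse out the imidazole before concentrating, keep 150 mM NaCl and stop at 1 to 2 mg/mL. The fuzzy 48 kDa band is probably just glycosylation, which Endo H can confirm.

Estimate that band against BSA standards now. At 50% recovery, you need 40 mg/L for this batch to suffice, so start more culture this week if you're short.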